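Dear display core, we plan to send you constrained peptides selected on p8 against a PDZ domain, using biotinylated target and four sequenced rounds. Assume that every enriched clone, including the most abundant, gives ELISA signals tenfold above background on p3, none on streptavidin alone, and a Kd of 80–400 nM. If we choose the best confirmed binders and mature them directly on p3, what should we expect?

Selection for streptavidin would be the common concern, but your blank streptavidin wells answer it. You are, though, letting fixed assay conditions decide which candidates count, and that can write off anything needing a stronger input. In neuronal cultures, for instance, a guidance protein can steer one cell type at a dose that another seems to ignore, although it responds to more. With very weak phage hits, the equivalent is a dominant, assay-negative clone, which merits competition tests, mutational mapping and further work on p8.

For that to happen, a candidate must lie below the detection limit. All yours would be nanomolar binders, already visible in monovalent form.

Expect the parents to be recoverable on p3, although the gain in affinity can't be forecast. Go ahead with your best confirmed clones, build the p3 libraries directly, and measure several descendants by SPR as folded synthetic peptides.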